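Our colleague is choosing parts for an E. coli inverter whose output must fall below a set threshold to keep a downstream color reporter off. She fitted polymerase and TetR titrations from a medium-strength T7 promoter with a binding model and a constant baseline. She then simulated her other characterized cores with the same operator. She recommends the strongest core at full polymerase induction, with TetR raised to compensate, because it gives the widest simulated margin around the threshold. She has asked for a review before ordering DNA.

Recalculate the off states before ordering, because this design may never switch off. Repressed T7 promoters leak in proportion to x = T/K_A, polymerase level over the core's activation constant, and more TetR cannot compensate. Refit with G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is TetR level and m is free. Her plateau gives the operator's δ = (floor − β)/x, provided TetR was still rising there. The repression parameters then carry across cores. Keep only designs with x comfortably below (threshold − β)/δ and a sufficient on state, and measure the chosen design's floor.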